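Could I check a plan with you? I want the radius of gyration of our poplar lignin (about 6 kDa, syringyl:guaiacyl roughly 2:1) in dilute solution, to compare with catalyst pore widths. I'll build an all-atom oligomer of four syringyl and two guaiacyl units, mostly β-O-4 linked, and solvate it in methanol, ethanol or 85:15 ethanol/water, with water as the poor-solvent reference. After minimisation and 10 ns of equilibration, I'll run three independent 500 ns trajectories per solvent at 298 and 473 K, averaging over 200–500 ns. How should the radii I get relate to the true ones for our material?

Let's start with what this method assumes. Simulating one molecule works well for a protein because the model has the same mass and connectivity as every molecule in the tube. Does ours? At roughly 210 Da per unit, our hexamer is about 1.3 kDa, whereas 6 kDa lignin has nearly thirty units. We have matched the composition with only a fifth of the mass.

Radius grows with mass to a power of about one third for a collapsed globule and up to 0.6 for a swollen chain. That gives a rough factor of 1.7 in water and up to 2.5 in a good solvent. A hexamer also has little chain to fold back on itself, so we will probably understate swelling.

We might also worry about choosing one sequence from a heterogeneous material. Modest changes in subunits or linkages are unlikely to reverse the contrast between water and alcohols, though they could reorder the similar alcohols. Chain length matters much more.

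We should therefore expect radii about half the true ones, roughly 0.6–0.8 nm against 1–2 nm, which would make narrow pores look accessible. Let's build several chains of 28–30 units, add shorter and longer ones to span the mass distribution, and check against small-angle scattering before choosing pore widths.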